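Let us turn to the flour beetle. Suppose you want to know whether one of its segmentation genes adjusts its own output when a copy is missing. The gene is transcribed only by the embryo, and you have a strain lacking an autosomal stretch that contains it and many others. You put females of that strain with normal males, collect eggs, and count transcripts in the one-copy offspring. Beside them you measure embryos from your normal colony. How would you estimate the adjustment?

Most of us would divide one average by the other. But ask who made the eggs. One set of mothers had half the usual dose of many genes, perhaps including some needed for oogenesis. The embryo transcribes its genes using materials she supplied, so her genotype can raise your signal. A partial adjustment may then look perfect, however many embryos you count.

So look up what else is deleted, and then mate carrier males to females from the normal colony. Now your experimental and control embryos have the same kind of mother. Keep the original mating going beside it.

For each direction, divide mean one-copy expression by mean two-copy expression. Double that ratio and subtract one, and you have the fraction of lost output restored. Bootstrap the embryos to put intervals on both ratios and on their difference. If they agree closely, direction matters little. If they differ, present both and base your conclusion on the carrier fathers.

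This warning rests on one gene in Drosophila. Your beetles might behave differently, and the two matings are how you find out.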